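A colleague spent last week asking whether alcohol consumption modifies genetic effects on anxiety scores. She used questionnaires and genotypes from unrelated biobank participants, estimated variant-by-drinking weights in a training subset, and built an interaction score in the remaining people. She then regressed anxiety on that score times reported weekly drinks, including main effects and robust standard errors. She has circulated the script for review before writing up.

Weekly drinking is itself heritable, and anxiety could plausibly modify the genetic influences on it. In that case drinking contains g×anxiety for some genetic value g. Her score would learn g, making her product resemble g²×anxiety. It could look convincing, and even replicate, with no interaction in the direction she proposes. Robust errors only adjust the uncertainty around this biased estimate.

The essential revision is to replace reported drinks in the product with an additive drinking score, which lacks the offending term. She should train that score in her training subset, standardize it in the remainder, and make sure it predicts consumption. The term to test is the product in:

anxiety ~ additive anxiety score + reported drinks + interaction score + interaction score×drinking score + covariates

Next she should rebuild all three scores with drinking as the outcome and adjust for testing twice. If drinking is poorly predicted genetically, this approach is unsuitable. A signal that disappears after substitution remains unresolved, since the revised test has less power. Even a clear one-way finding would not prove causation.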